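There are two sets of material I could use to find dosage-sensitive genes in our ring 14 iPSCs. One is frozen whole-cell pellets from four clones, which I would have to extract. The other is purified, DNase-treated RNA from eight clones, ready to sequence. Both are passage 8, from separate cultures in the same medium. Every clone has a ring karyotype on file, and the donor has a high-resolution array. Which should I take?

Eight clones would give more power, provided I knew their dosage. But that knowledge would be borrowed from the cells they descend from, across many divisions of a chromosome that copies awkwardly. An exchange between sister rings can join or interlock them, which is probably why rings lose segments, gain them or drop out of cultures.

If a clone has lost more of 14, I would be calling one-copy genes two-copy. If it has swapped the ring for a duplicate of the normal homologue, I would make the opposite error in the deleted end. Either could blur the contrast and hide sensitive genes. With RNA alone I could look for allelic imbalance and stretches of low expression, but that fallback is unproven, and testing dosage effects with labels derived from expression levels is circular.

So I'll take the pellets, because they still contain DNA. The karyotypes and donor array together can't tell me copy number in these harvests, since a visible ring may be missing large pieces. I'll extract DNA and RNA from each pellet, run a copy-number array with SNP probes, and compare it with the donor's, including heterozygosity. Genes get a one-copy or two-copy label only where their segment fits within noise. I'll model intermediate values continuously and flag gains separately.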